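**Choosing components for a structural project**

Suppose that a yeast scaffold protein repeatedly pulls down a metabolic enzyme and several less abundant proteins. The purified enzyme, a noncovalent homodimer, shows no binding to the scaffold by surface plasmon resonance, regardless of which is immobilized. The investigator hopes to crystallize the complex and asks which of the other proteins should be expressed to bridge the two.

The search for a bridge assumes that direct binding has been excluded. So far, however, only the assembled enzyme has been examined. A scaffold that recognizes the dimer interface could collect free subunits from lysate and still fail in both chip orientations.

Before making new constructs, test the single subunit. Amine-couple the enzyme at low density with light activation, and note the immobilized response. Apply 10 mM glycine for 30–60 seconds, lowering the pH stepwise from 3 toward 2 until the response in running buffer levels off at half its original value. This halving is essential, because without it a negative result says little about the monomer. Then repeat the scaffold series from 0.05 to 25 µM.

Specific, concentration-dependent binding means that no bridge is needed, and it directs crystallization toward a subunit or interface peptide bound to the scaffold. Establish specificity with unrelated analytes and an unrelated acid-treated surface, and assess folding separately. Evidence for this behavior comes from one protein pair, so its frequency is unknown. If the verified monomer is also negative, looking for a bridge becomes reasonable.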